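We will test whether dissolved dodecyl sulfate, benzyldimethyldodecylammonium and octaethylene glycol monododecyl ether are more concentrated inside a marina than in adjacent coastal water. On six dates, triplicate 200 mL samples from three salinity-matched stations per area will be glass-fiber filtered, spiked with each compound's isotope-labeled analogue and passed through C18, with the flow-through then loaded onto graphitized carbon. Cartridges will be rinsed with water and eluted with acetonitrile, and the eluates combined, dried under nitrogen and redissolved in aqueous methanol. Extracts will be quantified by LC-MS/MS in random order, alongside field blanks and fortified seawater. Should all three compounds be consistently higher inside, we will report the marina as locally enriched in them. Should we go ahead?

Three surfactants with different charges will not travel through this procedure alike, so I want to see where each could be lost. Dodecyl sulfate should be held well by C18 from salty water, but any that reaches the carbon may bind too strongly for plain acetonitrile to release. The quaternary ammonium compound can cling to residual silanols on the C18, and some of each compound may fail to redissolve after drying. These losses would matter greatly for a summed signal or an external calibration. Here, though, each compound has its own labeled analogue added before extraction, so the ratio should survive incomplete recovery, as well as any extra ion suppression from dirtier marina water. Recovery poor enough to threaten detection would show in the fortified seawater.

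The unprotected stretch comes before the spike. Bottle walls and glass fiber can take up dissolved surfactant, especially the cation, so absolute concentrations may read low. Could that manufacture a marina excess? Both areas get the same volume and handling, and matched salinity makes competition from seawater ions similar. Extra organic matter in the marina might block some sorption sites, but that is unlikely to produce a consistent excess in all three compounds, including the anion, which has little affinity for glass. Material removed on suspended particles is properly excluded from a dissolved measurement, and spiking before filtration would risk correcting some of it back in.

Dodecyl sulfate and the ethoxylate could biodegrade while samples wait, but ordinary prompt processing limits that, and a more active marina community would tend to shrink the difference. Detergent contamination and instrument carryover could add signal, which the field blanks and random run order address.

I would go ahead as planned. I am fairly confident that the remaining risks affect sensitivity and absolute values more than the direction of the comparison, and that consistently higher results would support local enrichment in these three dissolved compounds.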